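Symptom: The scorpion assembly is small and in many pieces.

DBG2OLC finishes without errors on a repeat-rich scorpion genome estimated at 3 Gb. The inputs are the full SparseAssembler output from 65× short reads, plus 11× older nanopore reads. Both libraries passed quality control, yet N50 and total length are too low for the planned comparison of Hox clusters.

Likely cause: Using all contigs admits collapsed repeats, errors and scraps as anchors, obscuring true overlaps between long reads.

Fix: Graph contig depth against length and find the depth around which long contigs concentrate. Remove anything below roughly half or above 1.5 times that value, or shorter than 300 bp. Expect to shed most contigs and a large share of their bases. The assembly can still grow, because long reads supply the intervening sequence. Rerun with `LD 0` to rebuild the compressed reads, changing nothing else. Gains are not well established, so compare both statistics with your original run.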